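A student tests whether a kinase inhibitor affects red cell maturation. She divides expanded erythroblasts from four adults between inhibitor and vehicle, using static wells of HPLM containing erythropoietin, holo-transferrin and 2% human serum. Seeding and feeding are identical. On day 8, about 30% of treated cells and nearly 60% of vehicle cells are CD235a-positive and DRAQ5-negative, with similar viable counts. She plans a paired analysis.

1. When might the basal medium explain enucleation of only 30%?

It might when the base is IMDM, where day 8 rates can be about half those in human plasma-like medium despite identical supplements.

2. Does that concern apply to her wells?

It does not. She already uses the plasma-like base with adequate supplements, and her vehicle cells mature as expected.

3. How should she proceed?

She should run her planned analysis, subtracting vehicle from treated enucleation for each donor and reporting the mean difference, with its confidence interval, as the inhibitor's effect.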